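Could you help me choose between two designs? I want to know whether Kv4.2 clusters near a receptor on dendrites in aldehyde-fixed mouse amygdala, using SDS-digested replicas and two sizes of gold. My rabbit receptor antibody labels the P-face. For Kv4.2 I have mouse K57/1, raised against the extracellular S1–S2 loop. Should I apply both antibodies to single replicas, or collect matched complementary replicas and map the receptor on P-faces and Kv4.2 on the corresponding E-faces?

Your choice turns on which half of the split membrane each label occupies, and you know that by observation for only one of them. For the other, you have the location of an immunogen. That usually predicts the face, but it can fail in processed tissue, and a design that examines only the predicted face may then miss essentially all the signal.

Your second design takes that risk by seeking Kv4.2 only on the exoplasmic E-face. You could do all the work of matching replicas, find almost no gold opposite your receptor clusters, and wrongly decide that the proteins keep apart.

Despite its extracellular immunogen, K57/1 specifically labels the protoplasmic P-face in aldehyde-fixed rodent amygdala, and the cytoplasmic side in sections. The reason is unknown, and the evidence is qualitative and limited to this antibody, but your tissue is just the kind to which it applies.

So plan on single replicas, with both labels on the P-face. First run K57/1 alone and inspect both faces. Compare its side and distribution with those of a Kv4.2 C-terminal antibody, and process knockout tissue identically, ideally with an independent marker to identify the right dendrites. Accept the P-face gold if it matches the second antibody and is lost in the knockout, and then measure your distances on that face. You'll need complementary replicas only if the pilot actually puts your two labels on opposite faces.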